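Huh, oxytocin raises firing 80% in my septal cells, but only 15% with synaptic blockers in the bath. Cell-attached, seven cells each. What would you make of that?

My best bet is that most of the increase comes through the network, with oxytocin exciting neurons that drive yours. The remaining 15% could be a small direct effect, but it could also be drift.

I would consider three explanations, in this order:

1. Oxytocin changes synaptic input. If your cocktail blocks both glutamate and GABA receptors, either more excitation or less inhibition would fit. Split it, testing 10 µM NBQX plus 50 µM D-AP5 separately from 10 µM gabazine, and see which removes the response.

2. The blockers changed baseline firing. An extra 1.6 Hz is 80% of 2 Hz but only about 15% of 10 Hz, so an unchanged direct effect can look much smaller in a disinhibited cell. Compare absolute changes in cells with similar starting rates.

3. The groups contain different cells. Septal neurons are heterogeneous, and with seven per group, two strong responders can produce the whole difference. Match the subregion and interleave conditions within each animal.

The quickest check needs no new recordings: plot every cell's rate in Hz before and during oxytocin. Compare the changes between groups directly, since significance in one group and not the other does not establish a difference.

Next, I would record spontaneous EPSCs near −70 mV and IPSCs near 0 mV with a low-chloride caesium internal. A frequency change that disappears in 1 µM TTX points to altered firing upstream. For the direct component, use a potassium gluconate internal and look for depolarisation or inward current in TTX plus blockers. Apply oxytocin soon after break-in, and fall back on perforated patch if you suspect washout.

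Oxytocin responses can desensitise and reverse slowly, so use one application per slice and include vehicle recordings of the same length. It also activates vasopressin V1a receptors, which are plentiful in the lateral septum, so confirm the result with the selective agonist TGOT at about 200 nM.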